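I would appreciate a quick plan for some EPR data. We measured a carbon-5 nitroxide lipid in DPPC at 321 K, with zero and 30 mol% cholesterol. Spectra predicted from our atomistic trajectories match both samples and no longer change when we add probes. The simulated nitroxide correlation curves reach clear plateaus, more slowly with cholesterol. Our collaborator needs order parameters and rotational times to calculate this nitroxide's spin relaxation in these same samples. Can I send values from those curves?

Most people would fit the label's curves and pass on the results, and that is right here.

Trouble arises when a label's slowdown is assigned to the surrounding lipids. In simulations of fluid DPPC, cholesterol can make an upper-chain nitroxide about twice as slow while the unlabelled segment gains order at an almost steady correlation time. That picture varies between labs and needs checking directly whenever the host is the subject. Your collaborator's calculation concerns the nitroxide itself, so no such transfer occurs.

Proceed with your second-rank curves, using the axis given by the cross product of the two N–C bonds. Fit each with C(t) = (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S². Send the order parameter S and effective time wτ1 + (1 − w)τ2 for each sample. Include both component times and their weights, because spin relaxation depends on motion at particular frequencies.

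Your converged, matching spectra already support the motion of the molecule you care about. Report its slowdown as you find it.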